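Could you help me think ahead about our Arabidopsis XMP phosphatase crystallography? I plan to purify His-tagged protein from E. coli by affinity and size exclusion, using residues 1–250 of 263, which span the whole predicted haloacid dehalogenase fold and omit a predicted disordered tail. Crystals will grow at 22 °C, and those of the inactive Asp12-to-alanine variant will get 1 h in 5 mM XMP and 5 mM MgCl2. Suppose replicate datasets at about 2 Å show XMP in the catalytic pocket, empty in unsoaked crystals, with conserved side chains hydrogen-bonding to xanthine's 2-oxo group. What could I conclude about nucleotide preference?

The obvious reading is that the pocket is built to recognise xanthine. Density that appears reproducibly after soaking identifies the bound nucleotide, and 2 Å is enough to place the base and its neighbours. The 2-oxo contacts are informative because that position distinguishes XMP from its relatives. IMP and AMP have only hydrogen there and would lose those bonds, while GMP has an amino group, which would suit hydrogen-bond donors poorly. Conservation suggests that related enzymes recognise the base in the same way.

Could trimming the protein undo this? The missing 13 residues would have to complete the pocket or be needed to fold it. They are predicted to be disordered and lie outside the domain that carries the catalytic motifs and substrate-binding cap. Your construct would also be holding XMP in the expected site through conserved side chains, so the truncation is very unlikely to alter the interpretation. The Asp12 substitution prevents turnover at the phosphate end, away from the contacts that read the base.

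The straightforward reading therefore holds. You could conclude that the structure provides a plausible molecular basis for preferring XMP over GMP, IMP and AMP, with the 2-oxo group as a likely determinant. The size of that preference would come from comparing kcat/Km values, while your crystals would show how the enzyme recognises XMP.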